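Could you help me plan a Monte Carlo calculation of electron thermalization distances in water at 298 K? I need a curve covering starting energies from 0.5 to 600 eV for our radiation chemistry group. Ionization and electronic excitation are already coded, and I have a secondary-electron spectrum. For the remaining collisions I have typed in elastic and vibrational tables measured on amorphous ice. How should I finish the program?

Keep the vibrational tables, but take elastic scattering below 100 eV from liquid data. This choice matters most. Ice values, even correctly treated as isotropic momentum-transfer cross sections, let electrons hold their direction too long and can inflate distances severalfold, chiefly below 20 eV. Scaling them to fit one region leaves others wrong.

1. Obtain elastic mean free paths derived from liquid-microjet photoelectron work and ab initio calculations, with the matching differential cross sections. Compute σ_el = 1/(nλ_el), where n = 33.4 nm⁻³.
2. At every energy, integrate (dσ/dΩ)sin θ into a normalized cumulative table and invert it to pick θ. Choose the azimuth uniformly.
3. Verify that σ_el(1 − ⟨cos θ⟩) returns the liquid momentum-transfer cross section, about 3–10 times below σ_el across 1–100 eV. If angular tables are unavailable, that momentum-transfer value with isotropic deflection is the next best option.
4. Beneath the lowest tabulated energy, keep the elastic cross section rising toward zero energy, and let vibrational cross sections peak around 1 eV and then drop. Vary both extrapolations.
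5. Compare with photoinjection distances under 2.5 eV. At 8–14 eV, look for the radiolysis root-mean-square separation of about 7–8 nm, then repeat with your secondary spectrum. Multiply any Gaussian spur width by √3 first. Beyond a few hundred eV, use continuous-slowing-down ranges as a rough guide.
6. If 5–15 eV electrons still go too far, examine transient anion capture before adjusting elastic values. End tracks locally upon dissociative attachment or short-range autodetachment. Start from gas-phase attachment divided by about seven, plus an autodetachment channel, and report curves with capture on and off.

Support comes from one framework tuned to these benchmarks, and findings elsewhere are mixed, so let step 5 decide whether it works in your code. Agreement will not prove the capture mechanism. Distrust classical trajectories below 0.1–0.2 eV, and do not assume the recipe transfers to ice, vapor or hot water.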